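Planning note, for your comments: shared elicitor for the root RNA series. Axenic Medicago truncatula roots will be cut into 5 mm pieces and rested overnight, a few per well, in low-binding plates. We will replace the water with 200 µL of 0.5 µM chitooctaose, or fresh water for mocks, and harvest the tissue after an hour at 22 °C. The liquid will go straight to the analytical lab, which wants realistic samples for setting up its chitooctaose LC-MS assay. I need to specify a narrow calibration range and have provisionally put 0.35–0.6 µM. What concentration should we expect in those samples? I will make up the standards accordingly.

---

Your provisional range assumes that the liquid coming off the roots is essentially the liquid you put on. Each well receives only 100 picomoles of chitooctaose, so I would check what could remove that much in an hour.

Carryover water might dilute it by a few percent to perhaps a fifth, which your range accommodates. Evaporation should be slight at 22 °C, low-binding plates reduce loss to plastic, and axenic roots rule out microbial consumption. Receptor binding should account for very little, although cell walls may adsorb some.

The roots themselves are the larger issue. Medicago roots make chitinases and related hydrolases, and chitooctaose is a good chitinase substrate. Cutting and resting overnight exposes wound surfaces and gives time for more enzyme to be induced. Replacing the water removes what has already leaked out, but leaves the enzymes in the walls and does not stop secretion. A turnover of just two picomoles per minute is on the scale needed to consume the whole dose, and one cut removes a molecule from an assay for the intact octamer. A good transcriptional response would not argue against this, because perception can occur within minutes. Digestion could also continue on the way to the analytical lab, while your clean standards stay intact.

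I would expect well below 0.35 µM, quite plausibly under 0.05 µM or undetectable, with shorter oligomers appearing instead. I am fairly confident of substantial loss, but cannot predict its extent closely enough to justify a narrow range.

Make the standards from about 1 nM, or the instrument's lower limit, up to 0.6 µM, and narrow that after the first run. Quench the liquid at collection, for example by immediate heating, and include an identically handled root-free well to distinguish loss caused by tissue from loss during handling.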